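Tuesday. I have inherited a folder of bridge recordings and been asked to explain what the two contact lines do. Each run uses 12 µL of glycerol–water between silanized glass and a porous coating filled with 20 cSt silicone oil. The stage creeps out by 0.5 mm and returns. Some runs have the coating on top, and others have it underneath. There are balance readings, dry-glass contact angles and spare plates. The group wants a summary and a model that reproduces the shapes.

These recordings come from a drop touching an oil reservoir, so oil can cloak it and arrive at the glass. The porous coating keeps a continuous film, but the glass may be only partly wetted, leaving a ridge that pins. Meanwhile, the coated end slides so easily that the glass end hardly has to move. I therefore cannot treat the glass as either dry or slippery.

First I will pump a sessile drop up and down on a spare slide, before and after oil reaches it. Widening of the angle range would indicate pinning. I also need an estimate of the oil's own angle on that glass.

The main job is to follow radius and angle at each end against height. At the coating, I expect a changing radius and a nearly constant angle. At the glass, I expect a nearly constant radius and about double the dry angle range, falling during stretching and recovering during compression. A tilted loop with no flat sections would make sense. I will repeat a run with dyed oil to confirm transfer, as I may never see the ridge.

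The model gets a small ridge on each plate. With apparent angle θ, I will solve γ cos θ = γog cos θog − γod cos θod for θod at every height. The subscripts mean oil–gas and oil–drop, with both angles taken through the oil at the plate. Zeroing both would build in complete lubrication.

For γ, I need a pendant drop measurement with the cloak present, which could be a quarter below the clean value. Then I can test F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂) against the balance, taking the contact radius and signed curvature radii at one plate. I will keep the orientations separate, because coating on top tends to increase force hysteresis, probably through gravity-assisted transfer.

Matching shapes with measured angles as inputs will not prove the ridge exists. I will call it an inference and limit it to these materials and slow motion.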